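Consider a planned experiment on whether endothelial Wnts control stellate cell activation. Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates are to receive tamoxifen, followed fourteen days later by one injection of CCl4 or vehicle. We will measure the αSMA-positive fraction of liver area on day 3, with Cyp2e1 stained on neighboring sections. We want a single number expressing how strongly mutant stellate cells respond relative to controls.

Start with how the signal arises. As a simple model, write A = B + rD, where A is αSMA area after CCl4, B is the vehicle baseline, D is initial damage and r is the response per unit of damage. With m for mutants and c for controls, this gives:

(Am − Bm)/(Ac − Bc) = (rm/rc) × (Dm/Dc).

The measured ratio therefore equals relative responsiveness only when Dm equals Dc. On the proposed schedule, Dm is indistinguishable from zero, since prior endothelial Wls deletion prevents detectable injury. The ratio then says nothing about rm, and dividing by near-zero damage cannot rescue it.

Nor can Cyp2e1 area substitute for D. These mutants keep several positive cell layers without visible necrosis, whereas other zonation mutants have partial or full injury. D has to be measured in each genotype.

The solution is to make Dm/Dc close to one by design. Give CCl4 to uninduced animals, and follow it with three daily tamoxifen doses. Confirm similar day 2 ALT/AST, along with similar necrosis in companion mice. Then report the baseline-subtracted αSMA ratio as the relative stellate response.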